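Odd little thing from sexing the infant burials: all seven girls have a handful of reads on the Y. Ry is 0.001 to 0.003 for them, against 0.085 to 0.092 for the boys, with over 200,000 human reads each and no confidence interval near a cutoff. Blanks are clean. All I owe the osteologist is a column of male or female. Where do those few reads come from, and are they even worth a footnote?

Those reads are almost certainly the girls' own DNA mapped to the wrong place, and they are entirely normal. The X and Y share stretches of very similar sequence, and the Y also carries repeats found elsewhere in the genome. With short ancient fragments, a damaged base or sequencing error is occasionally enough to make the Y look like the best match. A mapping quality filter of 30 removes most of these, but a few get through in practically every female sample.

Your numbers are just what that background looks like. With 200,000 human shotgun reads, a girl should have roughly 10,000 on the X, so an Ry of 0.001 to 0.003 amounts to about 10 to 30 on the Y. The usual cutoffs are below 0.016 for female and above 0.075 for male, and both groups sit comfortably where they should. With clean blanks and the same low level in all seven, nothing here suggests a contamination problem or calls for a rerun.

Go ahead and fill in the column, with the seven as female and the boys as male. I would label it "genetic sex" so it stays distinct from any skeletal assessment. The Y reads don't need a footnote, though if the osteologist wants a methods line, you could send: "Genetic sex was determined from the proportion of sex chromosome reads mapping to the Y (Ry), and all assignments were unambiguous."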